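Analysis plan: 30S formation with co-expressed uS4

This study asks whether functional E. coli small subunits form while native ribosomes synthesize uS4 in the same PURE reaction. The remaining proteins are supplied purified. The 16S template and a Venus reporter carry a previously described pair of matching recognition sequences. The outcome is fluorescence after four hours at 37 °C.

We will first test the reporter against native ribosomes in our own mix, dividing its output by that of a normal Shine–Dalgarno (SD) reporter. Such leak differs among laboratories, from undetectable to around 10%, and could mimic assembly. If it exceeds background, we will try complementing both the standard strong SD and the anti-SD, with bS1 supplied. This can improve discrimination and lower leak to background, roughly 2%, which we will verify. Acceptance requires that native ribosomes ignore Venus while engineered subunits translate it, whatever else those subunits read.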